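It is easy to read a dark cell as an inactive one. Soon after a mouse heart attack, however, a fluorescent reporter of fibroblast activation misses most activated cells, probably through delay. They contaminate the negative group and narrow its difference from the positive one.

Likewise, DNA electroporated from the adult mouse brain's ventricle reaches almost no sphere-forming stem cells, probably because the route selects surface cells. Unchanged sphere growth after such a knockout says little. Each tool leaves out cells it is presumed to cover.

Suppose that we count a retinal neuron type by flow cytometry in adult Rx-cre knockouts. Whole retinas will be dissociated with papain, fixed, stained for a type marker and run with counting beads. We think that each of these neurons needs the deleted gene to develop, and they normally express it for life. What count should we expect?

A pooled measurement mixes cells that an intervention reached with any it spared, and the spared ones weaken the contrast. Unrecombined progenitors can still produce neurons, as unreached stem cells produce spheres, and those neurons are misclassified like the dark fibroblasts. Expect a partial loss even if the gene is indispensable: 70% recombination would leave roughly 30%.

Rx-cre can delete completely in nasal retina and patchily elsewhere. Dissociation erases that distinction, while dorsoventral sections miss the nasal side. Keep the other eye as an oriented wholemount, confirm your colony's deletion pattern, and report nasal counts separately against matched controls. Stain the remaining neurons for the target protein. If the hypothesis is right, they should all contain it.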